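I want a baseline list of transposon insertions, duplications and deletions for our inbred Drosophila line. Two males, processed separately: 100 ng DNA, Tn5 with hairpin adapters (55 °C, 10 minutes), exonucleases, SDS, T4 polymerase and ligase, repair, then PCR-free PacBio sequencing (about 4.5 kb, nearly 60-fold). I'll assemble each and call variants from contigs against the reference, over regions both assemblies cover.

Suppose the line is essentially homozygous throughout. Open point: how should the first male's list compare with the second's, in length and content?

Two males from a homozygous line carry essentially the same variants, so differences would have to come from new mutations or from the method. New structural mutations should be few beside the many differences that a line accumulates relative to the reference.

Tagmentation and ligation could produce chimeric molecules. To enter a contig, however, a false junction would generally have to outcompete the correct one, which has about 60 reads behind it on autosomes and 30 on the male X. Without PCR, each chimera remains a single molecule with its own breakpoint, so even a few percent of chimeric reads would rarely affect the consensus.

Read length matters somewhat more, because 4.5 kb reads cannot span many full-length transposons or long tandem duplications. This limits both assemblies similarly, and comparing only jointly covered regions removes most of the resulting gaps.

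The two lists should therefore be nearly equal in length and largely identical in content, once slightly different breakpoint descriptions are merged. Expect a small unmatched remainder, mainly in repeats, which should be checked against both males' reads. The shared calls make a sound baseline for the regions covered.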